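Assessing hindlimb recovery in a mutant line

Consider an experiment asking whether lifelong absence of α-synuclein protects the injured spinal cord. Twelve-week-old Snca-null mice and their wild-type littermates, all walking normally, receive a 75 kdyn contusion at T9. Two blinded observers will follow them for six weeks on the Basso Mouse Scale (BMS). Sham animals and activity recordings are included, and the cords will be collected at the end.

Build a dopamine agonist challenge into this design. Injury may unmask weak dopamine drive, leaving nulls roughly two points behind even with more surviving axons. Neither shams nor normal activity can exclude this. On days 7 and 14, rate both genotypes before and 15 minutes after intraperitoneal SKF-81297 at 1 mg/kg, which stimulates D1/D5 receptors directly. Compare the after-minus-before changes. A temporary rise only in nulls, with activity unchanged, suggests that their circuits survive but lack drive. Support is limited, so check against vehicle, and judge protection itself histologically.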